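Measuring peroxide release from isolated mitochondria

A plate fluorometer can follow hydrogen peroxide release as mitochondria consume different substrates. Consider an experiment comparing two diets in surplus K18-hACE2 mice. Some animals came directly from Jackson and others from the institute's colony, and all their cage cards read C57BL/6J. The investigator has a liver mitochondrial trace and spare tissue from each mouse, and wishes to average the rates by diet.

Before averaging, determine which animals can make NNT, an enzyme that supplies mitochondrial NADPH for peroxide removal. Pure C57BL/6J mice lack it because of a deletion. K18-hACE2, however, descends from a cross with SJL/J, which has the functional gene. An entire shipment may carry an intact allele, and repeated backcrossing does not guarantee its loss from every colony member. Cage cards therefore cannot answer the question.

Extract DNA from every liver and perform PCR that recognizes both alleles. Score each mouse as homozygous intact, heterozygous or homozygous deleted. Full-length NNT is expected in the first two classes only. Individual testing is dispensable only when both parents are verified homozygotes.

Enter the result separately from supplier and pedigree, then tabulate it against diet and source. Where genotype varies independently, include it as a covariate. Where it coincides with diet, report the comparison as confounded.

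Interpret the genotype narrowly. An intact allele excludes pure C57BL/6J without identifying the other strain, and the deletion does not establish purity. Differences between genotypes may also reflect other inherited variants.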